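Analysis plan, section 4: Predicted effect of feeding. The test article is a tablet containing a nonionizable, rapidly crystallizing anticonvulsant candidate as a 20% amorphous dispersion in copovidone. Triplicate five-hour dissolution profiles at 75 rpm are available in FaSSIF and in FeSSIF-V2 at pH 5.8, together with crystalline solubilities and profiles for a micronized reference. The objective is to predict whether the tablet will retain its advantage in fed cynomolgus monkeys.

The existing pH 5.8 profiles will represent the fed state. That choice would be inadequate for an enteric carrier such as HPMCAS-HF, which barely dissolves at pH 5.0–5.5, within the fed monkey's reported intestinal range. Drug held in such a matrix can crystallize before release, so those products require testing from pH 5.0 to 6.0. Copovidone is neutral and dissolves throughout this interval, and the drug's own solubility does not depend on ionization. No additional pH levels are planned.

At each time point, dissolved concentration will be divided by crystalline solubility in the same medium to give the supersaturation ratio, S. After confirming that each vessel was loaded to at least twice solubility, we will report peak S, time above S = 1, and area under the concentration curve, each as a mean and standard deviation.

Sustained supersaturation in fed medium, with concentrations above the micronized reference, will be read as support for a retained advantage. The routine fed/fasted crossover will establish the size of any food effect.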